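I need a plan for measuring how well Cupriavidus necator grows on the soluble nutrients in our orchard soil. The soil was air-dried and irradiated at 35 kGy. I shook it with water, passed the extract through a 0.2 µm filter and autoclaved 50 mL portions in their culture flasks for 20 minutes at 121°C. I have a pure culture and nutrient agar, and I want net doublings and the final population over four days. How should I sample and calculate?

Ordinary plate counts will answer this. Colony identity becomes a concern when bacteria are grown in irradiated soil itself, where resistant residents can survive the dose and multiply after wetting. Your extract was filtered and then autoclaved in its final flasks, so any survivors in the original soil have been removed or killed. You can count the colonies as C. necator, with no further sterilization or strain-specific assay.

1. Grow a starter from a single colony. Wash the cells twice in sterile saline so that leftover broth does not feed them in the extract.
2. Inoculate at least three flasks at a low density, around 1,000 to 10,000 cells per mL. Soil extract can be poor in nutrients, and a heavy inoculum would leave little room for growth. Keep your customary medium blank to check handling.
3. Mix and sample each flask immediately. Use this measured count as N0, since an estimate from the starter's turbidity is less reliable.
4. Shake the flasks at 30°C. Sample aseptically every few hours on the first day and daily afterward. If counts are still climbing on day four, continue until they level off.
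5. Prepare tenfold dilutions and spread 0.1 mL in duplicate on nutrient agar, including undiluted samples at the start. Incubate for about two days and count plates bearing 30 to 300 colonies.
6. Calculate colony-forming units per mL as the mean colony count multiplied by the dilution factor and divided by 0.1 mL. For a thousandfold dilution, that factor is 1,000.
7. Calculate net doublings for each flask as log2(N/N0), where N is its plateau count. Report the mean and standard deviation across flasks, together with the plateau density and a plot of log counts against time.

Describe the result as growth in autoclaved extract of irradiated soil, and give your soil-to-water ratio, since the preparation determines which nutrients are available.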